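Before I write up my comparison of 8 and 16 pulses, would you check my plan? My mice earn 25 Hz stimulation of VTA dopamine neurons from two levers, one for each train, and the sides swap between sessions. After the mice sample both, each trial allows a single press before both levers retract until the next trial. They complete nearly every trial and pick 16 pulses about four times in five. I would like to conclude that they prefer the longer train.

Most people would first compare each mouse's share of long-train choices with one half, and that is the right analysis here.

Train comparisons run into trouble when the outcome is press rate on a lever that re-arms immediately. Weak and strong trains can then both produce flat-out pressing. For such an experiment, you would try a lockout near 1 s after train offset and check it in your own animals, since labs get mixed results with waits.

Your mice make one press per trial, and you measure which lever receives it. Pressing speed cannot cap that proportion, so you need no schedule change.

For each mouse, divide long-train choices by completed choice trials, weighting the two side assignments equally. Test those proportions against 0.5 with the mouse as the unit, or fit a mixed logistic model with side as a predictor and mouse as a random effect. Report the estimate and its confidence interval. If the interval lies above one half and the preference follows the train across sides, your conclusion stands.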